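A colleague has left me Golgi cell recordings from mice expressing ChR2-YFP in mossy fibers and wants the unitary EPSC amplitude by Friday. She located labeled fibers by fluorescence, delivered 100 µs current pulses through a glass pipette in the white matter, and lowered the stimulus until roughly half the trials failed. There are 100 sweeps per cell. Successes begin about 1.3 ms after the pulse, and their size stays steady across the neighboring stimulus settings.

Would threshold responses understate the connection? That can happen when brief, weak light depolarizes a terminal directly, giving late, jittery, miniature-sized release. Findings on that are mixed, and with optical data I would check each terminal's recruitment curve using a small spot and measure on its plateau.

These responses were evoked electrically in the white matter, however, so a full spike reached a resting terminal. Ordinary minimal stimulation analysis applies. I will separate successes from failures, average the successes for each cell, and send her those unitary amplitudes with the failure rates.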